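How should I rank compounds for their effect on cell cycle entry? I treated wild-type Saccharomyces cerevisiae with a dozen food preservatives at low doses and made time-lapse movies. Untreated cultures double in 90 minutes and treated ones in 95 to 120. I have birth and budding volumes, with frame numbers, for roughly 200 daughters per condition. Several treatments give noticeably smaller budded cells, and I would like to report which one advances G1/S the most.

Rank them by minutes from birth to budding, comparing daughters born the same size. Bin by birth volume, subtract the untreated median duration from the treated median in each shared bin, and average. Negative values beyond the variation between untreated replicates suggest earlier entry.

Budding size misleads because G1 length barely responds to growth rate across your range. Anything that just slows growth yields smaller cells. That rule comes from nutrient effects and may not cover preservatives, so also confirm that untreated cells keep their timing on comparably slow carbon sources.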